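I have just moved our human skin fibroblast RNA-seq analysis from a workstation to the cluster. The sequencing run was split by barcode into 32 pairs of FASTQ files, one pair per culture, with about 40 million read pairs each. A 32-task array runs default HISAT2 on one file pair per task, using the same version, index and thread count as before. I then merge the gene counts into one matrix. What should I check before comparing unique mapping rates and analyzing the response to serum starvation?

Each of your 32 tasks receives a complete sample, so the number of aligner processes per library is still one. That is the same arrangement as running the cultures one after another on your workstation.

Trouble arises when one library's reads are spread over independent HISAT2 processes. Each then discovers only some of the splice sites, and reads can be called unique, probably because a competing placement goes unseen. Your processes have all the junction evidence their samples contain, and joining count columns afterward changes no alignments. Routine quality control is enough.

First, check that every task exited normally and that its log reports the expected number of pairs. Next, tabulate unique mapping rates directly from those logs, and examine any unusual culture for adapters, ribosomal RNA or contamination. Confirm the strandedness setting used for counting, and match the matrix columns to your sample sheet. Finally, normalize for library size, inspect a principal component plot for swaps or batch effects, and fit your usual starved-versus-control model. The move gives you no reason to realign.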